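Can a binding assay report binding with no target present? Fluorescence anisotropy detects a protein because a labelled probe tumbles more slowly when attached to it. DNA and RNA left in a centrifuged cell extract also raise the reading, probably by thickening the liquid. Whenever a signal has a second source, samples that differ in that source seem to differ in the intended quantity.

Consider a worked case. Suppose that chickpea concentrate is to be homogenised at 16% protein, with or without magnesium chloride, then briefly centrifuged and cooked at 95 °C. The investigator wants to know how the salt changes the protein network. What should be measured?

Compression hardness would be the natural signal, and its second source is air that centrifugation leaves behind. In related pulses, calcium or acid can form a weak gel that holds bubbles, and cooking merges them into voids that probably soften the product. Magnesium and chickpea may behave alike, making a sound network look weakened, but this needs checking.

Nucleic acids can be digested away, whereas voids cannot be removed from a finished gel. First test the uncooked suspensions in a rheometer: a loss modulus below the storage modulus warns of air retention. After cooking, compare hardness with the small-strain storage modulus, and photograph cross-sections. If the salted gels are softer and more hollow but their modulus is unchanged, do not conclude that the network is weaker.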